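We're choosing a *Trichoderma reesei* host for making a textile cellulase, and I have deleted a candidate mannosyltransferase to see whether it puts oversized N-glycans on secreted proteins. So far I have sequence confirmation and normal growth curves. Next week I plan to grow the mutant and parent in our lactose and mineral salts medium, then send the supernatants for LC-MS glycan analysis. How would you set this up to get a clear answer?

Pilot several complex media beside your mineral one, because the deletion will be invisible wherever the parent doesn't make the product. *Aspergillus fumigatus*, for instance, shows its Och1-dependent glycans in Sabouraud broth but not minimal medium. Your fungus may need something else. Control foreign glycans with shared batches and medium-only samples. Also restore the gene under a constitutive promoter. Trust peaks shared by parent and restored strain but missing from mutant and medium. If only the restored strain makes them, the enzyme works, and you should keep searching for inducing conditions.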